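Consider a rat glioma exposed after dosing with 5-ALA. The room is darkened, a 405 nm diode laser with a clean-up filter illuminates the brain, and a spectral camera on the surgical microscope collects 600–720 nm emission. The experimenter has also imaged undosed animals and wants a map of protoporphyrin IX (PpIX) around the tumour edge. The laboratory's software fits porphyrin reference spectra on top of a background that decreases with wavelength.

Fit the spectra with the existing decreasing background, confirming on the undosed animals that it leaves no systematic residuals. That constraint causes trouble when blue excitation is filtered from a white lamp, because red light leaks through, reflects off tissue and can tilt the baseline upward. Here the source is a cleaned-up laser in a dark room, so there is no lamp light to leak. What remains is autofluorescence, which falls across this window. Keep the porphyrin amplitudes nonnegative, and map the pixels whose PpIX amplitude exceeds its own 99.99% confidence half-width.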